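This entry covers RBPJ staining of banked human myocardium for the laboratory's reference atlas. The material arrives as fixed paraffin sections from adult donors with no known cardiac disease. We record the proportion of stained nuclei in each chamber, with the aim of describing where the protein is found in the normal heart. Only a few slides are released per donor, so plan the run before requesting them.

1. Select a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4. Clone T6709 reflects Notch activation and is almost blank in resting adult mouse heart that contains RBPJ, so it could put false absences in the atlas.

2. Confirm the clone whenever normal tissue looks negative, because stronger detection cannot be trusted to correct the wrong antibody choice.

3. Try both clones on spare serial sections, including Notch-active tissue as a positive control. Findings differ between laboratories, and human tissue may behave differently from mouse.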